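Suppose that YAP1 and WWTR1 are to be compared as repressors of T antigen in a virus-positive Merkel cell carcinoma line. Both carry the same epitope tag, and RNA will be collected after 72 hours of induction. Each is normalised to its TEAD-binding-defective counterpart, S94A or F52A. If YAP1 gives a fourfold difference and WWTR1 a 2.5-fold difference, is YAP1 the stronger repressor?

Each ratio uses a protein blocked in one function to represent no function. Blocking one activity leaves the others available, however, and these can affect the measurement. Neuroscientists meet this with NMDA receptors, which can still tell dendritic spines to shrink when a drug has reduced their ion flow.

Here the blocked function is TEAD binding, and both mutants retain other interaction domains. Whether those domains are responsible is unknown, but both mutants can raise T antigen expression, opposite to the wild-type proteins. Each ratio may therefore exaggerate repression by a different amount. If both normal proteins halved the transcript, rises of twofold with S94A and 1.25-fold with F52A would give exactly the supposed result. No ranking follows from it.

All four constructs must be measured against one neutral control, such as GFP induced from the same vector. Include uninduced cultures, calculate log2(induced/uninduced) for each line, and subtract the GFP value. Report the four effects separately with two-sided tests, since the mutants' rises are known mainly from one line and their sizes cannot be assumed. Check large T protein around day 6, and rank YAP1 and WWTR1 by their GFP-corrected wild-type effects alone.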